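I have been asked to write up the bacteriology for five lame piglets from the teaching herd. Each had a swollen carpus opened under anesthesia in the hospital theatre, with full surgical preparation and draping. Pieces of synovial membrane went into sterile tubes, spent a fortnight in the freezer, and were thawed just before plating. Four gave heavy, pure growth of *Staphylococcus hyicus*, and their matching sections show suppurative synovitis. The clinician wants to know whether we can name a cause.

A skin resident growing from thawed material makes me pause. Had we swabbed through the hide of defrosted carcasses, I would want alcohol used ahead of the flame, and normal-looking joints for comparison, because surface flora readily gets in.

But these biopsies were removed surgically from live animals and frozen in sterile tubes. They never touched thawed skin, so the usual reading stands. This organism can cause arthritis, its growth is heavy and pure, and the histology agrees. I will report *S. hyicus* arthritis in four piglets and leave the fifth unresolved.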